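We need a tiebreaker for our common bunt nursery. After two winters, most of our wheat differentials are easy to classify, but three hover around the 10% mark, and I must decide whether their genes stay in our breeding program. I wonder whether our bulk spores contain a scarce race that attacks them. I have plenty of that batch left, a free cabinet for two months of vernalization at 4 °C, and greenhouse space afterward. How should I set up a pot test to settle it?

Settle it with a third nursery season. If those lines scored high in pots, you could not tell whether you had exposed a scarce race or merely changed how their resistance performs. Extended cabinet cold followed by greenhouse growth can lift a field-resistant line past 10% with no change in the spores. Genes differ in this response, so no single discount repairs the score.

Treat the three lines and both resistant and susceptible checks with your batch at 0.75 g per 100 g of seed. Plant in autumn at a soil temperature of 5–10 °C, aiming for 140 plants per plot. Two randomized blocks are the minimum, and more would help with such close calls.

Record the percentage of heads showing any bunt, trusting low values only if about half or more of the susceptible check's heads are diseased. Repeated field values over 10% mean the gene is overcome. Meanwhile, keep all three in combination with other effective genes.

Evidence on the indoor effect is limited. Before letting pots decide future cases, grow your whole differential set both ways with one spore batch and compare each verdict.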